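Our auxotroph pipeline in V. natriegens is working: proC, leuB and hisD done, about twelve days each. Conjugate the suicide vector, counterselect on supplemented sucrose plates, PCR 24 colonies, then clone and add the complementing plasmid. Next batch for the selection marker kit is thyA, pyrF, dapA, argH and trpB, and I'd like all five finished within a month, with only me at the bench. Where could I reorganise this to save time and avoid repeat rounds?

I'd swap dapA now for another amino acid marker such as lysA. Added DAP doesn't appear to rescue loss of DAP synthesis in V. natriegens, possibly because uptake is poor, so you are unlikely to get a kit host that grows without its plasmid.

Then run all five in parallel, and clone the complementing plasmids at the start, alongside the suicide vectors. You need them anyway, and they let you rescue a difficult deletion without starting again. The likeliest remaining repeat round is thyA, since these mutants die if supplementation falls short.

- In week one, check the genome for additional copies of each target, then build all ten plasmids, with thyA first. Keep the deletion arms out of the complementing inserts and use a compatible marker. Pour the media.
- In week two, conjugate all five and freeze two verified integrants of each. Introduce the complementing plasmid into the thyA integrants, then counterselect with and without it side by side.
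- In week three, patch about 48 colonies per target with and without supplement, and PCR only three or four auxotrophs. Complemented candidates still need PCR screening, with primers outside the arms. Sequence, complement and freeze.
- Keep week four for stragglers and testing each marker's selection.

Supplement from the outgrowth before sucrose onwards, since that is when mutants arise. I'd start with 100 to 200 µg/mL thymidine, 50 µg/mL uracil, and 50 to 100 µg/mL arginine, tryptophan or lysine. Score on defined medium and include small, late colonies. If wild types dominate, 5-FOA can enrich for pyrF mutants and trimethoprim plus thymidine for thyA, once you have checked the parent's sensitivity.

If dapA has to stay, introduce its complementing plasmid before counterselection, and check rescue with an empty vector control on 1 to 5 mM DAP plus lysine. There is also a second, weakly active dapA, which may need its own deletion round. If the deletion works only with complementation, the host will need a curable helper plasmid, which users remove after introducing their own.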